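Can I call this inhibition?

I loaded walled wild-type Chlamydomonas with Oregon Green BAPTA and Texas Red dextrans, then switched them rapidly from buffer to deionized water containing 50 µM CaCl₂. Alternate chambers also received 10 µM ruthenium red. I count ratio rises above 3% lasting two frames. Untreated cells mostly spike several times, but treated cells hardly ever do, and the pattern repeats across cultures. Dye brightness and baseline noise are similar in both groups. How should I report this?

The first thing most people would do is compare the responding fractions and conclude that the drug inhibits the response. That is right here.

Flat traces become misleading when the cells are wall-deficient, because those strains can fail to spike under hypo-osmotic shock without any drug. Your cells have walls, and your untreated chambers show that they respond. Your near-water switch is also strong enough, and your cutoff is low enough for the small signals these dyes give. You have no need to redesign anything.

Calculate responders divided by cells imaged for each treatment within each culture. Report the treated-minus-untreated difference with a confidence interval, using independent cultures as the replicates, and show representative traces on the same scale. If a group has no responders among n cells, give roughly 3/n as the 95% upper bound on its responding fraction.

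You can write that ruthenium red inhibits the hypo-osmotic calcium response. It acts on several kinds of channel, so leave the identity of the target open.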